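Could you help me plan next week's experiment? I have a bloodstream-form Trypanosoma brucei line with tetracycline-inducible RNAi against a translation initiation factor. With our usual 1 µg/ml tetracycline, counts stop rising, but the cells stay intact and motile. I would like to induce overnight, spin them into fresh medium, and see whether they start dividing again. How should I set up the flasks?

Switch to doxycycline and find the lowest fully arresting dose first. Carryover from your usual induction could prolong knockdown and make the arrest look permanent. Using tetracycline-free serum, bracket 300 pg/ml with 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml. Pulse with the lowest dose matching your routine growth curve in every repeat. Although potent, doxycycline around 300 pg/ml can wash out well enough for recovery. Tetracycline needs roughly 2 ng/ml and reportedly varies more, though that evidence is thin. These doses come from one VSG line, so let your titration decide.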